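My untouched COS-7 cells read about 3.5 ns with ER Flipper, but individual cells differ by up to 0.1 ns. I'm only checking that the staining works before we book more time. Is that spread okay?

Yes, that spread is fine. About 3.5 ns is a reasonable lifetime for ER Flipper, and 0.1 ns between cells is only about 3%, which ordinary differences in lipid composition and photon noise can explain. If the image shows a reticular network and a nuclear rim, the staining works and you can book the time.

If you still have a dish on the microscope and want to see the dye respond, image a few cells, add medium containing sucrose to a final 0.25 to 0.5 M, and image them again within a few minutes. The lifetime should fall. That is optional for a staining check.

For the real sessions, compare each cell with its own baseline where you can, because tension effects may be about as small as your spread. Keep the staining time, temperature, medium and fitting method the same, and pool at least 10,000 photons per region. Save today's settings and one good image as your reference.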